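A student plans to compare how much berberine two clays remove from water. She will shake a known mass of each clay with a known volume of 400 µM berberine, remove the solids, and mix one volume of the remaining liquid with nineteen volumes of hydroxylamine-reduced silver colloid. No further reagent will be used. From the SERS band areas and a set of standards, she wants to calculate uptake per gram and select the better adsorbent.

**1. Does the weaker spectrum identify the better clay?**

No. Berberine in water on this colloid, without an aggregating agent, gives its strongest signal near 1 µM and a low plateau at 10–100 µM. If a clay removes nothing, her final mixture contains 20 µM and gives a weak signal. If it removes 95%, the mixture contains 1 µM and gives a strong one. Still greater removal weakens the signal again. One intensity can thus mean two concentrations, and she could pick the worse clay. The cause of the peak is unsettled.

**2. How should she find the remaining concentrations?**

She should first scan standards at final concentrations of 0.1, 0.5, 1, 5, 10 and 100 µM, comparing the area of one resolved band, such as 1242–1308 cm⁻¹. Clays may release salts, and the peak is not established with added salt or in real matrices, so she should also scan standards made in water shaken with each clay. She needs one colloid batch and equal times after mixing, because the signal fades by different amounts at different concentrations.

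Next she should make closely spaced dilutions of each sample and add each to fresh colloid in the same proportion. A single large dilution can cross the peak and look like a normal fall. If the signal falls steadily from the first step, she calibrates in that range. If it rises or stays flat, she maps the curve and locates the range where further dilution steadily lowers the signal before assigning a concentration.

**3. How does she reach a choice of clay?**

She multiplies the calibrated concentration in the colloid mixture by 20 and by any prior dilution factor to obtain the remaining concentration C. Uptake is q = (400 − C)V/m, in µmol per gram when C is in µM, the volume V is in litres and the clay mass m is in grams. With both concentrations settled by their dilution series, she selects the clay with the larger q under matched conditions.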